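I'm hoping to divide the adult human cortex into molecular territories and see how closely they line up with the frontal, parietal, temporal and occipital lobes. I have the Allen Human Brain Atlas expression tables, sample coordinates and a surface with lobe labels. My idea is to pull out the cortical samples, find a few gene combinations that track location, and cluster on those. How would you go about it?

Pull out the cortical samples later. In this atlas, clusters match the lobes more closely when the gradients come from the whole brain. Removing other structures first changes the gene weights, and with them the territories you get.

Run partial least squares on all samples, including subcortex, brainstem and cerebellum, with expression predicting the three coordinates. Take three components and compute every sample's expression scores. Only then keep the cortical scores, interpolate them onto the surface and cluster on the three gradients together. Use those clusters for your comparison with the lobe labels.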